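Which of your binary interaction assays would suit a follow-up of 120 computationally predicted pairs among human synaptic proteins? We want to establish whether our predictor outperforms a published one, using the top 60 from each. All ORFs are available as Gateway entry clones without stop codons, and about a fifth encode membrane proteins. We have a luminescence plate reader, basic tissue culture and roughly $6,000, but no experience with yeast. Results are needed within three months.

I'd use a split NanoLuc assay, such as N2H or NanoBiT, in HEK293T cells. It needs only transfection and your plate reader, and it accommodates membrane proteins. Your clones allow C-terminal fusions, and N-terminal ones if the Gateway destination vector supplies a stop codon.

Before cloning, count the self-pairs (homodimers) in each top 60. They are far more likely to be real than pairs of different proteins, so a predictor that favours them can win in the assay without being better at finding partners. Remove any from both rankings and take a new top 60 from each. If homodimers interest you, test and report them separately, against random self-pairs.

Test each pair in two configurations, swapping the fragments between partners. Keep both tags cytosolic, and avoid blocking signal peptides or C-terminal PDZ-binding motifs, which are common in synaptic proteins. In white 96-well plates, seed about 20,000 cells per well, transfect 100 ng total DNA with PEI the next day, and read 24 to 48 hours later. Run three independent transfections, including each construct against an unrelated partner to catch sticky proteins.

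Add about 30 known interactions and 60 random pairs, ideally reusing your ORFs, and fix the threshold from the random pairs before unblinding. Expect only about 20 to 35% of known interactions to score. Mix both predictors' pairs across plates, exclude training pairs, and report membrane proteins separately.

The main limitation is statistical. With 60 pairs each, you can reliably detect only a large difference, roughly 15% versus 40%. Shared predictions cannot separate the methods, so replace them with the next unique pairs and compare those hit rates with Fisher's exact test.

Allow roughly $3,000 for cloning and minipreps, $1,500 for substrate and plates, and the rest for culture and repeats. That is tight if you have close to 240 distinct ORFs, so scale LR reactions down to 2.5 to 5 µl. Plan five weeks for cloning, piloting ten control pairs meanwhile, then four for screening, leaving three spare.

LuTHy is a good alternative if your reader has BRET filters and you want expression measured alongside binding. LUMIER suits stable, soluble complexes, but adds washes and can lose weak interactions.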